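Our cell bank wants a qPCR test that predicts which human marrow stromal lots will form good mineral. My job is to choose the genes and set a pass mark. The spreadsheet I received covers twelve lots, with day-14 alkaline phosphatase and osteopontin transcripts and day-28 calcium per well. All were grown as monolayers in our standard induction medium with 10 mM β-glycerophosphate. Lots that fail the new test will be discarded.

Before fitting anything, I need to ask what these columns mean. Alkaline phosphatase frees phosphate from the supplement, so a lot rich in enzyme gives itself a bigger dose, varying with maturation and each feed. That phosphate shifts osteopontin and can precipitate calcium. My test could predict calcium beautifully while selecting for poor mineral.

I therefore need new training data. I will reinduce the lots with 3 mM sodium phosphate, from a 0.3 M stock at pH 7.4, and no β-glycerophosphate. Parallel induced wells without added phosphate will show how much expression depends on the supplement.

The outcome needs fixing too. At day 28 I will wash with Tris-buffered saline, extract in 1 M hydrochloric acid, and assay calcium by o-cresolphthalein complexone and phosphate by malachite green. A molar ratio much lower than 1.63 will count as suspected precipitation, whatever the stain or infrared spectrum shows.

Support for this recipe is thin and varies between labs. I will confirm steady phosphate in used medium from high- and low-enzyme lots before choosing any pass mark.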